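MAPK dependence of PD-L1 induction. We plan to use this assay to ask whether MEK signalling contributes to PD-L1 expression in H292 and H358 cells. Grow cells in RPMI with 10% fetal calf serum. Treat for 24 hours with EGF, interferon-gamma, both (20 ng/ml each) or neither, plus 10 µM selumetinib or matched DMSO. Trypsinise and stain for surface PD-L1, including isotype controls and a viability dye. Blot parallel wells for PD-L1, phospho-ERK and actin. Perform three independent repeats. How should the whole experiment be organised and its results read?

The flow signal measures antibody bound to the PD-L1 left on each harvested cell, so trypsin could hide some of it. To create false MEK dependence, however, digestion would have to remove proportionally more from inhibitor-treated cells. Brief, identical trypsinisation generally leaves PD-L1 readily measurable, and blots of wells lysed directly provide a check that bypasses harvesting.

Selumetinib could also lower the signal by making cells smaller or sick, particularly in KRAS-mutant H358. At 24 hours, this is unlikely to explain a substantial fall among viable cells, and scatter, isotype staining and actin-normalised blots would expose it. The 10 µM dose is high, but selumetinib is selective enough for this to be a reasonable first test. If MEK contributed nothing, phospho-ERK would fall while PD-L1 stayed unchanged, so the design can distinguish the alternatives.

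The experiment can proceed as planned. Each line needs eight conditions, comprising no stimulus, EGF, interferon-gamma and both, each with DMSO or selumetinib. Run all eight together in each of the three repeats, with parallel flow and blot wells at matched, subconfluent density. Add inhibitor about an hour before the stimuli. Record median fluorescence of live single cells, subtract the corresponding isotype value, and compare drug with DMSO within each stimulus and repeat.

Read phospho-ERK first to confirm inhibition, remembering that the early EGF peak may have faded by 24 hours. The likeliest result is that interferon-gamma raises PD-L1, EGF raises it more modestly, and the combination is highest. Selumetinib should remove much of the EGF effect and only part of the interferon response, which runs mainly through JAK–STAT1. A fall in both surface and total PD-L1 supports a MEK contribution. Compare each stimulated value with its own drug-matched baseline to separate reduced induction from reduced basal expression. A surface-only fall would instead suggest altered trafficking or a harvesting effect.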